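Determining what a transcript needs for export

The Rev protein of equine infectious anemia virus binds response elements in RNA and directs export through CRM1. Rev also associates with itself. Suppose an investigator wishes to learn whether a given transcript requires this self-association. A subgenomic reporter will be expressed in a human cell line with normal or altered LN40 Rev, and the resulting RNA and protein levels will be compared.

The usual first choice is L95D (Wyoming numbering), a substitution that disrupts self-association. In human lines, however, it also disrupts nuclear localization. At least partly for that reason, it fails even on mat, a short transcript that tolerates poor multimerization. It can thus suggest a requirement where none exists. Use the following procedure instead.

1. Choose a mutant that reaches the nucleus. E109K (LN40 numbering) localizes normally and supports Mat while sharply reducing Gag-Pol. The replacement must be lysine, as arginine acts only moderately and alanine, aspartate and histidine have no effect. Alternatively, attach an SV40 nuclear localization signal (NLS) to the C-terminus of L95D. Localization partly recovers and Mat expression returns, while self-association and Gag-Pol expression do not.

2. Match the controls. Compare E109K with ordinary wild type, and L95D-NLS with wild type bearing the same NLS. Include cells without Rev.

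3. Run every transcript of interest alongside a short control such as mat. Both mutants do worse on longer RNAs, although whether length itself or extra inhibitory sequence is responsible remains unsettled. No single cutoff applies. E109K loses ground between roughly 2,000 and 5,000 nucleotides with the env-region element, but between 400 and 1,200 with the gag-region element. Even RNAs of equal length can differ.

4. Quantify cytoplasmic, nuclear and total RNA in each condition. Protein output can look normal when export is reduced.

5. Express each mutant's export relative to its matched wild type. L95D-NLS runs below wild type even on short RNAs, so a modest deficit alone is insufficient. E109K retains more self-association than L95D, so normal activity with it does not show that multimerization is dispensable.

6. Compare the deficits. When export of the test transcript is below wild type, and the gap clearly exceeds any on the short control, conclude that this particular transcript depends on multimerization.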